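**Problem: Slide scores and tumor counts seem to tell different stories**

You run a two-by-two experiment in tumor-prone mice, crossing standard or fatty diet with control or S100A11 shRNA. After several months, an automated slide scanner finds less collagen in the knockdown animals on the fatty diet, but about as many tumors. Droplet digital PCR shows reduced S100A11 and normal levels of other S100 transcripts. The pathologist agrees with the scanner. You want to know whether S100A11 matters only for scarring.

**Possible cause**

The livers may also have lost some S100A10 protein. This can follow sustained S100A11 knockdown even when S100A10 mRNA is normal, so the precision of digital PCR does not help. A short transfection in cultured cells also misses it. Lower S100A10 reduces fibrosis and increases tumor numbers in fatty liver, so it could deepen the collagen decrease while offsetting an antitumor effect.

**Remedy**

1. Start with the decisive check, which is a western blot of both proteins in treated and control-vector livers. Use paralog-specific antibodies and roughly eight animals per group, and measure both transcripts in the same tissue.
2. Calculate each animal's relative level as its normalized signal divided by the mean for controls on the same diet. A drop in S100A10 protein alone suggests a post-transcriptional effect. A drop in mRNA too suggests shRNA cross-targeting or altered transcription.
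3. Examine tissue from about one month as well as the endpoint. Nearly complete knockdown can weaken to about half within a few months, and fat may take months to improve.
4. If S100A10 is reduced, knock it down alone in a further group, matching the depletion as closely as possible. Record whether steatosis rises or falls. Different labs have reached opposite answers, so you cannot borrow the direction from the literature.
5. Avoid correcting your results by subtraction, as the two losses may interact. Instead, return S100A10 to control levels during S100A11 knockdown, and repeat with an independent shRNA.
6. Analyze tumor number and volume separately within each diet. Masking may matter less in livers without steatosis.

**Until resolved**

Describe the findings as effects of the shRNA treatment. Explain that S100A10 loss could contribute to reduced collagen, offset a fall in tumor incidence and shift fat either way. Do not rule out a role for S100A11 in tumor formation. The coupling is thinly documented, its mechanism is unknown and masking is unproven, so rely on your blots and rescue to show whether this explanation fits.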